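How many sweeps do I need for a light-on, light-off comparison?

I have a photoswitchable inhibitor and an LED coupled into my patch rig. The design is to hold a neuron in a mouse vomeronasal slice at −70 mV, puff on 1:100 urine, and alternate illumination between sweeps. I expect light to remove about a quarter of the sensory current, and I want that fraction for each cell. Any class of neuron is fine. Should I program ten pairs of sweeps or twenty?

Best answer: Change what is in the puffer before counting sweeps. Urine at that dilution gives only about 2–4 pA, so your light effect would be a picoampere or less, comparable to the noise.

Use 10 nM 17β-estradiol 3,17-disulfate (E1050), freshly diluted from DMSO with vehicle matched throughout. In responsive neurons you can plan around 500 pA at −70 mV, which makes your effect roughly 125 pA. The price is screening. Patch in the apical layer and expect about one responder in ten at best, possibly fewer than one in a hundred.

Start with 5 s puffs. Without inhibitor, find the recovery interval, check rundown, confirm that light alone does nothing, and measure the coefficient of variation (CV) of the peaks. Then calculate block in each cell as 1 − I(light)/I(dark), and check that it reverses. For n pairs, the standard error is roughly CV × √(2/n), so choose n to keep that below 0.07.

Evidence for the large amplitude is thin and comes from genetically altered mice, so verify it with your animals and internal solution first.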